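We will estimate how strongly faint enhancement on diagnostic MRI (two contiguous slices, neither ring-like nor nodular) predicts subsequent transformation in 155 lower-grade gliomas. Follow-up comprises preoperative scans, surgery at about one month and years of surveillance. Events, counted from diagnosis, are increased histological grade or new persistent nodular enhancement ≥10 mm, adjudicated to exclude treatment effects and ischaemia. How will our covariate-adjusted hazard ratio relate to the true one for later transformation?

Consider what the contrast agent actually marks. Gadolinium reveals a leaky blood-brain barrier, which can mean that transformation is already under way. A faint patch that becomes a 10 mm nodule on the preoperative scan may be one process seen twice, and a change in contrast dose, delay or sequence can help it cross your threshold. Excluding nodules at baseline and adjudicating treatment effects and ischaemia does not remove this overlap.

Surgery also does more than treat. It reveals grade, and surgeons preferentially sample enhancing tissue. If higher grade at that operation counts as an increase over an earlier biopsy or presumed grade, disease present at diagnosis becomes an event at one month, mainly in the enhancing group.

It would not take many such cases to matter. As a rough illustration, if ten of thirty events in enhancing tumours were already present, with few in the other group, the apparent rate ratio would be inflated about 1.5-fold. These events also occur when nearly everyone is still at risk, and adjusting for age, subtype or size cannot separate them from new transformation.

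Your hazard ratio will therefore probably overestimate the true one for later transformation, although a real association may remain. Use a landmark after surgery and the first postoperative scan, exclude patients who have transformed by then, and count subsequent events against the surgical histology. Repeat this with a six-month landmark and with histologically confirmed events only. Report the landmark estimate as the forecast, and the early events separately as detection of existing transformation.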